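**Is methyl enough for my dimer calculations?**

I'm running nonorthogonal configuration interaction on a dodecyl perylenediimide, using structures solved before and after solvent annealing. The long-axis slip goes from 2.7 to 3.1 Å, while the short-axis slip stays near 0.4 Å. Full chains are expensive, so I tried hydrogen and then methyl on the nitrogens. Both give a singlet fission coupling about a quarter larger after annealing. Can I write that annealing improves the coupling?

**Accepted answer**

You can't conclude that yet. With those slips, hydrogens farther along the chain can lie against the other molecule's π system. Neither of your caps reaches that far, so they can agree while both are wrong. Restoring the contact can change a coupling by as much as a factor of about two, and it may strengthen one packing while weakening another. Your difference could easily reverse.

Open both structures with dodecyl intact and see which atoms approach the neighbouring core. Keep the chain through those atoms, and keep ethyl at the very least. Copy the crystal torsions, slips and spacing, because a freely optimised cap could swing away from the contact. Then repeat your coupling calculation for the bright and dark excitons, with both charge-transfer configurations mixed separately into the singlet and triplet-pair states.

There is little evidence that ethyl always suffices. Pay for one full-chain calculation per structure at a level you can afford, compare the capped model at that level, and add carbons if they differ. Claim an improvement only if it clearly outweighs the remaining mismatch.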